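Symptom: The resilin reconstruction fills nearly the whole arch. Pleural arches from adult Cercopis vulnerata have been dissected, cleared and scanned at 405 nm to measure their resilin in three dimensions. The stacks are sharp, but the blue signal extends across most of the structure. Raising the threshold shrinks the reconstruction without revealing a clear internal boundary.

Cause: Chitinous cuticle emits blue light at this wavelength too, while resilin, best excited near 320 nm, probably responds weakly.

Remedy: Mark the resilin with Acridine Orange and use the blue channel for cuticle.

1. Start with fresh arches. Digest the muscle in hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C, sonicating towards the end. Avoid proteinase K and collagenase, which digest resilin. Fixed muscle may need dissecting by hand.
2. Take reference photographs under wide-field ultraviolet with a DAPI set (excitation 352–402 nm, emission 414–477 nm).
3. Incubate overnight in 0.01 mg/ml Acridine Orange in PBS plus 1% Triton X-100. This is the essential change. Leave out Calcofluor White, which overlaps resilin's own emission.
4. Dehydrate in ethanol and mount in methyl salicylate, checking on one arch that the dye remains.
5. Scan resilin at 488 nm, collecting 520–580 nm, and cuticle at 405 nm, collecting 410–465 nm. Cuticle shows more faintly in the dye channel, so remove it with a detector offset chosen on an unstained arch.
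6. Use 2 µm steps at 10×/0.45 or 1 µm steps at 25×/0.8. For an air lens, multiply the z-spacing by about 1.54, or the volume will be roughly a third too low.
7. Segment the dye signal as resilin first, and call the leftover blue material cuticle. Multiply each voxel count by the corrected voxel volume, then repeat at neighbouring thresholds.

Confirmation: Expect a large resilin region and a smaller ovoid one, with thin cuticle between them. The dye is not chemically specific, and its support is visual, so compare it with your photographs. To see buried boundaries, embed an arch in 8% agarose, cut 300 µm vibratome sections at the slowest advance, and mount them in 50% glycerol with 50 mM Tris, pH 8.4.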